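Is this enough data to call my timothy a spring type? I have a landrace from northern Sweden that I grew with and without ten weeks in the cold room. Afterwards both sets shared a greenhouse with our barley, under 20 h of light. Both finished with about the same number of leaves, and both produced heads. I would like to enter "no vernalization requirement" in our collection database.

You can enter "heads without chilling at 20 h", but nothing broader. Very long days can replace cold in northern timothy, so the same landrace might never head unchilled at 16 h. The matching leaf totals add no reassurance, because in this species they often match even when cold is essential.

To settle it, hold vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks. Stagger the starts so that everything reaches a 15–20 °C, 16 h room on one date, alongside known northern and southern accessions.

Follow heading dates and the fraction heading for roughly 100 days, keeping non-headers in your table. Also tally vegetative, elongating and generative tillers, with main and side shoots kept apart. Slit doubtful stems, since unchilled northern plants often form nodes beneath a vegetative tip.

If heads appear only after cold, enter "cold-requiring at 16 h". Use "facultative" if cold merely hastens or increases heading, and "unresponsive" if it does neither. Make sure the checks separate, and confirm with a second run.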